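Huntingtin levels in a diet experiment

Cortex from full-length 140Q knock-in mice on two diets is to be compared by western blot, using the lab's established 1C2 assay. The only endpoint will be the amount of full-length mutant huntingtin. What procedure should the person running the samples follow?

1C2 can miss exon 1-sized huntingtin in truncated 140Q brain, so work on that fragment starts with mEM48 and a local check, as labs' results differ. Your endpoint is the full-length band, which an undetected fragment does not affect.

1. Load equal protein from both diet groups on each gel, so that they share transfer conditions.
2. Include wild-type cortex to confirm the mutant band's identity.
3. Keep the established membrane and 1C2 conditions, because they already detect your target.
4. Quantify unsaturated full-length bands against total protein to correct for loading, and compare the diets as usual.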